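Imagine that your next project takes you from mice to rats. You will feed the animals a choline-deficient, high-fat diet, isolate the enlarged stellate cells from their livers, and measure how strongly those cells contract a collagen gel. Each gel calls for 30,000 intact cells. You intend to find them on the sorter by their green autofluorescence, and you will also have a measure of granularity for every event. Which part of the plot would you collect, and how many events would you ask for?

Most of you will point to the top, since droplets scatter light. But in male C57BL/6 mice on the choline-deficient, amino acid-defined, high-fat diet, the highest side-scatter events mostly emerge opaque, glowing throughout and lacking discrete droplets. Roughly a quarter are intact, whereas roughly half are in the medium band. Both kinds are bright green, so fluorescence purity won't warn you. Death or damage is the best guess at the cause.

That applies to an Astrios with a 100 µm nozzle at 25 psi. We don't know that rats or other settings behave alike, so you will run a pilot.

First, dissociate, run the gradient and sort within one day, because taking two kills more cells.

Second, gate singlets and plot green fluorescence, excited at 488 nm and read through a 513/26 filter, against side scatter. Begin with scatter from the 561 nm laser. The idea is to avoid droplet fluorescence, though it hasn't been shown to beat 488 nm. Make the axis linear, which by eye seems to expose bright, low-scatter cells that a logarithmic gate can miss.

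Third, and this matters most, sort small medium and high samples and look at them. Score intact and opaque cells under phase contrast with trypan blue, and do the same for a pre-sort aliquot. If opacity appears only after sorting, try a gentler sort. If dead opaque cells are there already, try a gentler isolation. If the opaque cells are alive, collect them separately.

Fourth, count what arrives, because the sorter reports more events than it delivers cells. Divide your target by recovery and by intact fraction. Supposing 0.6 and 0.5, one gel needs 100,000 events. Measure both afresh, as the intact fraction varies widely.

A scatter cap sacrifices some good cells and leaves many opaque ones. So use it if your medium band is clearly more intact, and otherwise take every bright cell.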